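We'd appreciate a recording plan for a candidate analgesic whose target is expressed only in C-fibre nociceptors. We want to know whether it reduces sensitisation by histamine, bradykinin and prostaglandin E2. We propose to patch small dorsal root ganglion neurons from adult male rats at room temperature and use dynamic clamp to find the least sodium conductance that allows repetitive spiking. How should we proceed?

Stay with small neurons. Cell choice becomes a problem when someone wants a large, general sensitisation signal and picks small cells by habit. The mediators lower their conductance threshold by a third or less, compared with roughly half to two-thirds in cells above 30 µm. Your target, however, is confined to C-fibre nociceptors. Larger cells are putative A-fibre neurons, and their bigger response cannot tell you whether your compound works where it is meant to.

1. Choose small neurons that spike transiently at baseline, and note diameter and capacitance. Size alone doesn't guarantee nociceptor identity, so use a marker for your target population if you have one.
2. Assign cells to compound or vehicle, interleaving the groups within each culture. Include time-matched recordings with the mediators' solvent alone to measure drift.
3. With compound or vehicle present, bring the membrane to −65 mV using steady current. Determine rheobase, the smallest current that evokes a spike, to within 50 pA with 0.5 s steps.
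4. Increase a virtual NaV1.3-like conductance until a 2 s step at rheobase produces more than three spikes. Divide by capacitance to obtain g*.
5. Add histamine, bradykinin and prostaglandin E2, each at 10 µM. Restore −65 mV, determine rheobase again, and remeasure g* in the same neuron.
6. Enter zero for any cell that now fires repetitively without added conductance, and retain it. Calculate baseline g* minus exposure g* for every cell.
7. Confirm that the vehicle group's fall exceeds drift, then test whether the compound makes that fall smaller. Compare the groups' baselines too, in case the compound changes excitability by itself.

Base your cell numbers on the modest shift that small neurons give, and run the experiment in the population you proposed.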